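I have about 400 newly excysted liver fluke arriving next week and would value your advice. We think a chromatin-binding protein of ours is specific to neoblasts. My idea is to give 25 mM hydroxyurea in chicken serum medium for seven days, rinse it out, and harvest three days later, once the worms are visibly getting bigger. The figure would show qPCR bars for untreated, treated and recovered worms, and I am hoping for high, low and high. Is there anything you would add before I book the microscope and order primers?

Expect high, low and low if your gene is neoblast-specific. Your third group may gain about a fifth in area after rinsing while still having very few EdU-positive nuclei, so label it "washout" until you know it has recovered. The evidence is slim and does not show permanent loss, so measure proliferation yourself.

1. Split the worms into treated and untreated groups for both day seven and day ten, and renew the drug daily.
2. Give a subset of each group a final 24-hour EdU pulse.
3. Order nanos and argonaute primers too, and divide every readout by its same-day control.
4. Pursue your gene if it drops with those markers and remains low while they and EdU do. A rise on its own would point towards general growth or easing drug stress.
5. Cross-check with a week of serum withdrawal and in situ co-localisation.

If you want that final high bar, first try lower doses, shorter exposures and longer washouts. Require it only under conditions where you have seen EdU labelling fall and then return.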